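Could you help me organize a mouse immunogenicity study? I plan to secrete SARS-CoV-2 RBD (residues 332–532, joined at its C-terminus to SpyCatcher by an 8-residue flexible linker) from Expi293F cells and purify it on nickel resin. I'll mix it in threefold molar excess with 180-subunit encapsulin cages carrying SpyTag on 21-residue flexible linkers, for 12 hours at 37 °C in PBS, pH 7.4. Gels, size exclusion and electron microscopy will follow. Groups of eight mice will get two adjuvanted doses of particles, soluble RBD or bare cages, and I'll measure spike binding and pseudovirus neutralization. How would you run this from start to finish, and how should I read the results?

If I imagine poor neutralization despite clean gels, size exclusion and micrographs, I arrive at RBD conformation, since none of those checks shows that the receptor-binding surface is intact. Could fusion or crowding spoil it? Residues 332–532 retain all four disulfides, mammalian secretion favours proper folding, and the C-terminus lies away from the ACE2 site. On a cage roughly 32 nm across, the linkers and SpyCatcher give each RBD around 30 to 40 square nanometres, against a footprint of roughly 10 to 15. Most copies would have to be masked to ruin the response, which looks unlikely.

I also wonder about 12 hours at 37 °C, but RBD melts at around 50 °C and has already spent days at 37 °C in culture. Substantial unfolding is improbable.

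I would therefore proceed as planned. I'd purify the fusion, exchange it into PBS, couple it at threefold excess over cage subunits, and remove free RBD by size exclusion. I'd estimate occupancy from the gel shift, confirm intact cages by microscopy, measure endotoxin, and use ACE2 binding as a quick confirmation of folding. With animal approval, I'd take baseline sera, inject intramuscularly on days 0 and 21, and bleed on days 14 and 35. I'd match RBD mass between particle and soluble groups, at perhaps 2 to 5 µg, match cage mass in the bare group, and keep the adjuvant identical. Then I'd measure spike IgG titres and 50% neutralization titres using heat-inactivated sera.

I expect the particles to give clear binding after one dose and strong neutralization after two, plausibly tenfold or more above soluble RBD, with bare cages at background. Higher binding together with higher neutralization would mean that the particles present native RBD and improve its immunogenicity, through multivalent display and added T-cell help.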